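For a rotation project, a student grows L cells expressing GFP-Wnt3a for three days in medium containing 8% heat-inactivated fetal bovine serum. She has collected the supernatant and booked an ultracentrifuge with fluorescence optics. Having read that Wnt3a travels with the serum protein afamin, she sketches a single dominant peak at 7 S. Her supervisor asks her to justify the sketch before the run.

**What should she predict instead?** She should expect mostly high-molecular-weight Wnt3a and a weak 7 S peak. Treating serum at 56 °C impairs formation of the afamin complex, and large assemblies make up about half the signal even without heating.

**How can she test this?** She should compare fractional peak areas from cultures given one serum lot unheated, heated, or heated and supplemented with purified afamin. Supplementation should restore the peak.

**Is the larger material ruined protein?** Probably not, since it appears to remain active, and Wnt-binding proteins can dissociate it.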